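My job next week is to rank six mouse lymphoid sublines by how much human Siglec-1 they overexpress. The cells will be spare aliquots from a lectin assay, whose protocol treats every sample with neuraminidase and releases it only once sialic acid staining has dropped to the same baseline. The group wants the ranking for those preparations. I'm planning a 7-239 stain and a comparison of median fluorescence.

Could the antibody skew the order? It can mislead when sialylation varies between samples, since sialic acids hinder its binding on such cells. If I were comparing digested with undigested cells, I'd want 7D2 as my reference.

Here, though, all six preparations will be stripped to the same verified level, leaving no sialylation difference to favour one subline. I'll use equal cell numbers, one saturating antibody concentration and fixed cytometer settings. Then I'll subtract background and rank the six by their 7-239 medians, as planned.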